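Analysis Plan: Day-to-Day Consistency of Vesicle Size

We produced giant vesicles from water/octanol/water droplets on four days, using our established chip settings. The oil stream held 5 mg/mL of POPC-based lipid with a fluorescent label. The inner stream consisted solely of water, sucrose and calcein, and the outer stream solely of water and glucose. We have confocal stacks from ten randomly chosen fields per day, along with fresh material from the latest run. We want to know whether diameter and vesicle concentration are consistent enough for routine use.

Neither aqueous stream contains poloxamer 188. In glycerol-free preparations, the customary 5% of this surfactant can rupture vesicles while the octanol withdraws. That outcome varies between laboratories for unexplained reasons, so it calls for a dye check and, if rupture appears, a trial at 0.1% w/v. Here there is no surfactant to reduce. We will retain our formulation and carry out the standard analysis.

1. We will calibrate the pixel size, subtract the detector offset and apply the same segmentation settings to every day's images, with the dates concealed from the analyst.

2. We will locate objects in the membrane channel, because vesicles have poor contrast in brightfield. An intact vesicle must have a closed outline and a calcein signal clearly above its surroundings. This also verifies dye retention in our own samples.

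3. We will tally empty outlines, oil-capped objects and free oil droplets separately. Free oil will not count as evidence that a vesicle formed.

4. We will measure each intact vesicle at its widest optical section, using a counting frame with two exclusion edges so that large vesicles are not undercounted.

5. For each day, we will report mean diameter and the coefficient of variation, which is the standard deviation divided by the mean. Concentration will be the intact count divided by the imaged volume, covering the full chamber depth and correcting for dilution.

6. We will treat the production day as the independent replicate and plot all four daily values with their range. Four days provide only a rough estimate of long-term variation.

7. We will split the fresh material into an α-hemolysin-treated aliquot and an untreated control, and image them identically. Calcein release confined to the treated aliquot will support the presence of single bilayers.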